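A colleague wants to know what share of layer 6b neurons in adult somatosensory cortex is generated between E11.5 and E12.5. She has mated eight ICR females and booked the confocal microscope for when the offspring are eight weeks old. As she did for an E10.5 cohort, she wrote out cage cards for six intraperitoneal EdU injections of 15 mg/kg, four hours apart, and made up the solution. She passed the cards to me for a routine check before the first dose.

Rewrite the cards for four injections of 15 mg/kg, six hours apart. Your spacing protects S-phase coverage, but these animals must first survive birth and nursing, and tolerance appears to change with embryonic stage. A four-hour schedule that lets over half the pups grow up when started at E10.5 can cost nearly all of them, through stillbirth or abandonment, when started at E11.5. The wider spacing allows viable pups with roughly five times the labeling of one pulse. Its survival rate is not well established, so follow a pilot litter through nursing first.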